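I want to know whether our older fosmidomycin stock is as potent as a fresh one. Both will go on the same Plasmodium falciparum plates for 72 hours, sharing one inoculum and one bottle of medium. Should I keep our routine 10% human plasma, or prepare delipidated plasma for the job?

You are blocking a synthesis in a medium that offers a way around the block, and an alternative route can conceal a loss. A protein gripping its partner at two sites, for instance, still passes a binding test with one broken. Here the parasite salvages plasma lipid, probably geranylgeraniol, making the IC50 roughly three times that in delipidated plasma. Even that medium permits some salvage, as does lipid-rich albumin.

To mislead you, though, protection would have to differ between the stocks. With the same drug, parasites and medium, it shifts both curves equally and cancels from their ratio.

Keep your routine plasma. Run matched dilutions and divide the older stock's IC50 by the fresh one's.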